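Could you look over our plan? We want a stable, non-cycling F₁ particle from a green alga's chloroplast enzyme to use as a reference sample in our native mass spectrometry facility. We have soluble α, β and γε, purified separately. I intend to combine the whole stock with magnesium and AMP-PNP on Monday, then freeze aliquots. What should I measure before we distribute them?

What catches my eye is that AMP-PNP will be present while the ring forms. In bacterial F₁, it can give particles lacking the third αβ pair, although ADP and ATPγS support completion. Your reference could end up almost 30% light. The evidence is limited, labs differ, and your alga may behave otherwise, so run a pilot before committing the stock.

Prepare small 3:3:1 mixtures of α, β and γε with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Begin with 2 mM nucleotide, 2 mM MgCl₂ and one hour at 4 °C.

Predict masses by adding one, two and three αβ pairs to γε, including tags and possible ε loss. Record gentle spectra in ammonium acetate that retains nucleotide and magnesium. Identify each mixture's heaviest complex, and only count a failure if ATP succeeds under the same settings. Follow up absences by gel filtration or δ binding.

Scale up a condition that gives three pairs, considering ADP or ATPγS first, and remeasure a thawed aliquot. Compare activity with cell-assembled enzyme before describing the particles as functional.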